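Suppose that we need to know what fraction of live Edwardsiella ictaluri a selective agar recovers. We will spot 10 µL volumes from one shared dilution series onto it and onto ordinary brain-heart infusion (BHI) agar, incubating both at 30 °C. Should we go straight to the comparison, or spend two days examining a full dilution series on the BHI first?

Dilution error is a small concern, since both media receive the same tubes. More important is that the reference is assumed to let every solitary cell grow. Cells that survive a medium by jointly removing something harmful can fail once separated, and two media with that defect may agree while both undercount.

E. ictaluri can form patches instead of colonies on plain BHI, probably because lone cells cannot cope with peroxide in the agar. The denominator would then be too small, flattering the selective medium.

Take the two days, and include BHI with bovine liver catalase, which restores isolated colonies. Add the filter-sterilized enzyme to 100 U/mL once the autoclaved agar has cooled to 45–50 °C. Counts should fall about tenfold per tenfold dilution. The evidence comes from one strain, but unless both versions give equal, well-separated counts, put catalase in all counting plates, selective ones included, and calculate recovery against nonselective catalase agar.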